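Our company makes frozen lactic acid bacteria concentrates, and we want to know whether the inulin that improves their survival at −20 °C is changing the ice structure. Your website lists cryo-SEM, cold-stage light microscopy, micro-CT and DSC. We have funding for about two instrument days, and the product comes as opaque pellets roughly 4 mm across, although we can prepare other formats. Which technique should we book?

Book cryo-SEM. It shows the ice structure inside your actual pellets, regardless of opacity, and resolves the concentrated channels where the bacteria sit.

Compare pellets with and without inulin, both freshly frozen and after storage at −20 °C for long enough to show the survival difference. That separates an effect on initial freezing from one on coarsening. Aim for three pellets per group, ideally from separate batches, with matching viable counts.

Have them fractured cold, etched for a few minutes near −90 °C, and coated, keeping settings identical. Measure crystal sizes at both the center and edge, since these freeze at different rates. Prepare everything beforehand, stop the storage by transferring to liquid nitrogen, and use a dry shipper, because warming in transit could erase the difference.

The other techniques suit different questions:

- DSC is the best use of any spare half day, or your next step if the ice looks identical. It measures the glass transition and amount of ice, which inulin may alter without changing crystal size.
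- Cold-stage microscopy is better for watching growth or screening concentrations, but needs thin films that freeze differently from pellets.
- Micro-CT suits cracks and large pores, but may lack the contrast and resolution for fine ice.

If possible, replace the inulin in your control with an equal mass of maltodextrin, since extra solids alone change ice structure.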